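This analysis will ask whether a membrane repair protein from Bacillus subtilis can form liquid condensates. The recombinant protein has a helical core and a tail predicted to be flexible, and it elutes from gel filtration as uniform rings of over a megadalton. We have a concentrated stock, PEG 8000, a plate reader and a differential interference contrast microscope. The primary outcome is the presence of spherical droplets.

The standard screen adds PEG and salt directly to the stock, but intact rings may merely clump even when their subunits can condense. We will therefore disassemble them first. Using light scattering and circular dichroism, we will select the lowest urea concentration that dissociates the rings while sparing the core. Protein will meet urea before PEG and salt, and the final sample will retain that concentration, provisionally 3 M. An assembly-defective mutant will be imaged without urea. Droplets in both samples would point to disassembly, rather than denaturation, as the cause.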